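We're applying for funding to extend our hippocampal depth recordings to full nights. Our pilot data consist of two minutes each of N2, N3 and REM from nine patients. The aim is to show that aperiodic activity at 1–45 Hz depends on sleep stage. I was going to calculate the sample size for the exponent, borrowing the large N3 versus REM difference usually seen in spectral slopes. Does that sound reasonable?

Build the application around knee frequency, the point where the spectrum turns downward. A lower knee in N3 steepens a broadband line by itself. Once you model it, the exponent will probably be almost identical in N2, N3 and REM, so neither broadband nor 30–45 Hz slopes supply its effect size.

First, inspect your pilot spectra on log-log axes, using 15-second Welch windows. Fit log10 P(f) = b − log10(k + f^χ) with up to eight peaks, each 1–12 Hz wide. Repeat with k = 0, and check that BIC favors the knee in each stage.

Next, extract k^(1/χ), flagging values beyond your band. Power the study to detect a lower knee in N3. Region-level effects may approach two standard deviations, but assume considerably less for patients. REM versus N2 is too uncertain to promise.

Finally, commit to reporting both exponents alongside the knee and testing χ against a predefined equivalence margin. The supporting evidence is slim, so use the pilot to see whether your hippocampal contacts behave this way.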